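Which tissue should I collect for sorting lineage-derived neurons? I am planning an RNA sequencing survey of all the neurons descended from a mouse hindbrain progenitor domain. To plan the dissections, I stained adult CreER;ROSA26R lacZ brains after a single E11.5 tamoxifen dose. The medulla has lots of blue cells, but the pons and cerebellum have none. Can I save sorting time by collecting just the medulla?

Establish that Cre recombined efficiently and at the right time before you discard anything. A white region can contain descendants that never recombined or that don't express the reporter. Recombination comes first because ROSA26R is capable of labeling most adult forebrain neurons when paired with a suitable driver.

1. Make sure Cre is active before your neurons are produced. Tamoxifen marks cells about 12 to 48 hours after dosing, so try several consecutive days, especially earlier ones. Take out any neomycin cassette in the driver, as it can weaken labeling.

2. Since your dissection relies on absence, make two separate crosses, one to ROSA26R and one to a neuronal reporter such as Tau-lox-STOP-lox-mGFP-IRES-nLacZ. You need the former to see progenitors, which the latter misses.

3. Collect both at a single age, say E18.5, using the same dosing and section planes. Neurons visible only with Tau suggest that ROSA26R is underreporting, and that region belongs in your dissection. Raise some Tau mice to about six weeks to identify mature subtypes.

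4. Add subtype antibodies. The fraction of reporter-positive cells that carry a marker describes the lineage's makeup. The fraction of marker-positive cells that carry the reporter is its labeled share of that subtype. A few cells may represent most of a rare type, and your best-labeled subtype sets a rough floor on recombination efficiency.

5. Investigate surprising label using animals given no tamoxifen and in situ hybridization for Cre.

The reason for the second reporter is that ROSA26R appears to miss a portion of Fgf8-CreER and Fgf17-CreER neurons, even in late embryos, with no known explanation. Labs have had differing results, and this qualitative forebrain evidence cannot correct counts or predict what your hindbrain driver or another Rosa26 reporter will do. Check directly, unless your reporter is already validated in those neurons at that age. Until then, treat the pons and cerebellum as unresolved.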